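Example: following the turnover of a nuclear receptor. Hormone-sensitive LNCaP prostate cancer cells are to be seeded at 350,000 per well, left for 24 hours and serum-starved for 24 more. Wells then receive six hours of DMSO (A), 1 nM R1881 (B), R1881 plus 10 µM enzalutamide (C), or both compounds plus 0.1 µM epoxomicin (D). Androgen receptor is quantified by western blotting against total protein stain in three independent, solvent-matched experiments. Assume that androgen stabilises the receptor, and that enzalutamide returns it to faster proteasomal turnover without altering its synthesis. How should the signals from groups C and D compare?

I'll follow the receptor from synthesis to band. After starvation, both groups start with the same largely unliganded pool. Enzalutamide is in ten-thousandfold excess over R1881, enough to compete substantially despite its weaker affinity, and it remains an antagonist at the T878A receptor of LNCaP cells. In C, then, receptor keeps being made and rapidly degraded. In D, that exit is restricted.

I first wonder whether it is restricted enough. Epoxomicin is potent and irreversible, so 0.1 µM should inhibit much of the chymotrypsin-like activity well within six hours. Taking a rough receptor half-life of three hours, even halving the degradation rate would leave about 1.5 times as much protein. Prolonged proteasome inhibition can lower receptor expression and provoke cleavage in dying cells, but cancelling that gain would take something like a halving of synthesis throughout treatment. That seems unlikely with this dose and short exposure.

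Next I ask whether the spared receptor reaches the band. Some could run higher as ubiquitin conjugates or stay behind in an insoluble pellet. Nearly all the extra protein would have to go that way to erase the difference, whereas deubiquitinases continually trim conjugates and ordinary denaturing lysis recovers both nuclear and cytoplasmic receptor. I would expect these losses only to shrink the rescue. The total protein denominator, dominated by long-lived proteins, should barely move.

I therefore expect D to give a stronger normalised receptor signal than C. C should lie near the DMSO level, with D restored towards B, though not necessarily matching it. My rough estimate is a 1.3- to 2-fold increase over C.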